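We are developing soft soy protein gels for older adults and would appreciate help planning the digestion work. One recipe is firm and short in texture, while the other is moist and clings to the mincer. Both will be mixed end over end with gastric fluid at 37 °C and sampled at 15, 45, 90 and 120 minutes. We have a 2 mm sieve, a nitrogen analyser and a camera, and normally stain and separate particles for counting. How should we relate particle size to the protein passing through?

The most important change is to photograph each digest before staining or separating anything. Your clinging recipe may form clumps that outlast gentle mixing. The sieve would hold these back, while your usual pictures would show only their small components and overpredict passage.

1. Record both fresh minces, undiluted and then dispersed. These are baselines and cannot tell you what holds together during digestion.
2. Set up one imaging tube and one sieving tube per recipe, time point and replicate, plus blanks without gel.
3. Slide the imaging sample into a broad dish and photograph it immediately in its digestive fluid, with a scale. Avoid diluting, staining, rinsing or brushing. Tilt the dish to find which neighbours are attached.
4. Disable watershed splitting and outline each clump whole. Use d = 2√(area/π) and report the fraction of total area in objects exceeding 2 mm.
5. Now dilute, separate and rephotograph that sample. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one by more than replicate scatter suggests clumping. A nonsticky gel shows how much comes from accidental overlap.
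6. Sieve the partner tube and photograph the residue before rinsing. Use the same minimal rinse throughout, and test separately whether more rinsing raises passage.
7. Weigh aliquots promptly, since evaporation inflates the result. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.
8. Follow free amino groups and pH, because a gel that raises the digest pH can suppress pepsin.

If the residue disperses into pieces below 2 mm, clumping is the likely cause of retention, and a late increase in passage may be clumps loosening. Stronger mixing could remove the effect, so report your mixing conditions.

The reasoning rests on limited observations of whey gels, and the paired photographs are untested. Try a few soy tubes before committing to the full series.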